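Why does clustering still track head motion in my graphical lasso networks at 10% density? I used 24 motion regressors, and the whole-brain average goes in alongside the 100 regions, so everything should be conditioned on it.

Most likely, the extra node isn't removing the global signal, which carries motion artefact that the 24 regressors miss. Graphical lasso tends to remain sensitive to motion at roughly 5 to 25% density, with or without that node. The reason is uncertain, but the penalty may suppress the node's edges, leaving the conditioning incomplete. Check whether it has any edges and whether dropping it changes the regional ones.

I'd take the average out of the model and regress it from every regional series, along with your other confounds, then fit the lasso to the residuals. Keep a version without global regression, since it can distort group differences. Correlate clustering with mean framewise displacement in both versions at densities from about 2 to 50%, and compare them with a paired bootstrap over participants. Expect a reduction, though some dependence may remain.

Then check these in order:

- Look for local artefact, such as spin-history effects, which creates short edges and closes triangles. Fixing density controls the number of edges, but not where they go. Correlate each edge with mean displacement across participants and plot that against distance. Stronger effects at short range point to motion. Censor volumes above about 0.2 to 0.3 mm, add five components each from white matter and CSF, and do the filtering and regression together so neither reintroduces noise. Extract from unsmoothed images.

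- Check whether the average stayed in the graph when you originally computed clustering. If it had many edges, it would have created triangles, and simply deleting that node may weaken the correlation.

- See whether movers have noisier estimates. If you censor or tune the penalty per person, plot clustering against retained volumes and penalty. Noise tends to lower clustering, whereas local artefact tends to raise it, so the sign of your correlation is a useful clue. Use equal volume counts and a common penalty, and confirm that everyone actually reaches 10% density.

If the relationship persists, exclude people with mean displacement above about 0.25 mm or under five clean minutes, include displacement and each person's mean pairwise correlation as covariates, and confirm your result in a motion-matched subset. Some association may be real, since motion tracks age and clinical status, so adjustment can also remove real effects.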